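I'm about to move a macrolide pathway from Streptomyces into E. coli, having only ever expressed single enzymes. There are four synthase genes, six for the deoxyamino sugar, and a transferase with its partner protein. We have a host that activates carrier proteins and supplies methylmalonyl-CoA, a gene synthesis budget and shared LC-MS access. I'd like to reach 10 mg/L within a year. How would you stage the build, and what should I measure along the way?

I'd build the aglycone and sugar halves in separate strains and combine them only when each works. Reaching 10 mg/L in a year is plausible but ambitious, with glycosylation the likeliest bottleneck. First obtain product and aglycone standards, including enough aglycone for feeding, and establish LC-MS calibration and recovery from whole culture for each.

Spend months one to four on the synthases. Put codon-optimised genes on two compatible low or medium copy plasmids, preserve the docking domains, and sequence the whole plasmids. Start in baffled flasks, inducing at an OD600 near 0.6 with 0.1 mM IPTG, then grow at 22 °C for five days. Add 5 to 20 mM propionate if your host uses it, and check whether you need other starter or extender units. Measure each protein's solubility on a 3 to 8% Tris-acetate gel, and aim for 20 to 30 mg/L aglycone. If none appears, test the first subunit fused to the thioesterase, then extend it to locate the block.

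In parallel, build the sugar genes as two short operons, adding the transferase and its partner. If your sugar comes from TDP-4-keto-6-deoxyglucose, as most do, also prepare a host lacking rmlC, wecDE and vioAB, which drain that precursor. Keep rmlAB, which make it. Feed 25 to 50 mg/L aglycone and aim for over 50% conversion by month six. Use full scans to catch undermethylated products and wrong sugars. For poor conversion, try GroEL/GroES if proteins are insoluble, or extra rmlAB if they are soluble. Spare synthesis money is well spent on homologous transferase and partner pairs.

Combine the halves in months seven to nine, tracking product, leftover aglycone, OD and plasmid retention in three independent clones. Test both hosts, since the gain from the deletions may vary by pathway. Compare product plus leftover aglycone, in moles, with a matched aglycone-only strain, because adding sugar genes can itself collapse polyketide output. Plan compatible origins and markers from the outset, and include a resistance gene if the product inhibits your host.

Keep the last quarter for balancing expression and trying fed-batch. Accumulating aglycone means the sugar side needs attention. Start there too if total output is far below the aglycone-only strain, even with complete conversion. Try extra sugar gene copies in the deletion host before turning to synthase flux or burden. If the combined strain is unstable, use your two strains sequentially, feeding extract from the first to the second.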